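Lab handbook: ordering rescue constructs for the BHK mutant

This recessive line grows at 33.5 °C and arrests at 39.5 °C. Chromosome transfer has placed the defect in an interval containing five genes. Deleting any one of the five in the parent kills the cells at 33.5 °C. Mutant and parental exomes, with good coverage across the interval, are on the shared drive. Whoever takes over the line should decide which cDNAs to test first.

The standard approach favors destabilizing missense changes in essential genes, and its weakness is that it misses the loss of a gene needed only in the heat. That requires a gene the cells can live without at the permissive temperature. All five genes here are needed at 33.5 °C, so a null could not have survived, and the standard approach is right.

1. List homozygous or hemizygous changes in the interval that the parent lacks, because the trait is recessive and already mapped.
2. Concentrate on missense changes and small in-frame indels, because the causal allele must still work in cool cultures.
3. Rank conserved, buried positions highest, because changes there are the likeliest to make a protein heat labile.
4. Keep a candidate even if its protein level looks normal, because a protein can stop working without being degraded.
5. Express wild-type and mutant cDNAs separately at 39.5 °C, starting with the top candidate. Restoration of growth and morphology by the wild type alone ties the defect to that variant.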